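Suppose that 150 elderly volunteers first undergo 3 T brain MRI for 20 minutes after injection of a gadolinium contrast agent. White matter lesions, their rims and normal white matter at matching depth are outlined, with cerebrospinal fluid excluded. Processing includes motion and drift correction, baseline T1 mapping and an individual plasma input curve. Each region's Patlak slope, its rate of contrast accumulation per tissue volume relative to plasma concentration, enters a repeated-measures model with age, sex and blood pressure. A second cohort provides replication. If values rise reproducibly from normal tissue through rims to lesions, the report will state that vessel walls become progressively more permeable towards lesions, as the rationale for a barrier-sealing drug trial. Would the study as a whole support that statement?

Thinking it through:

Gadolinium accumulates in tissue at a rate that depends on both delivery and passage across vessel walls, so poor perfusion in lesions is our first concern. Even a plasma flow of 0.05 mL per mL of tissue per minute is around a hundred times a typical subtle leakage rate. The plasma is barely depleted in transit, and flow differences should hardly affect the slope.

Tracer can also return to the blood, which Patlak analysis ignores. With such slow leakage, though, interstitial concentration should remain well below plasma concentration for 20 minutes. Nor should it spread far enough to manufacture a broad rim, since diffusion at roughly 0.0002 square millimetres per second carries it only about a millimetre in that time.

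The slope therefore approximates wall permeability multiplied by vessel surface area per tissue volume. To read it as permeability, we need that area to be comparable across regions. Yet over the years in which a lesion develops, capillaries disappear, surviving vessels can widen or become tortuous, and the surrounding tissue swells or shrinks. Results on the net effect are mixed, with some labs finding more plasma volume in lesions and their rims and others less. A region with 30% more wall per volume gives a 30% higher slope with identical walls. Capillary loss is common in lesions and would instead make us underestimate a true permeability rise, so the proposed explanation may well be right. But we have not measured the balance, particularly in the rims, on which the word "progressively" depends. Matching depth and adjusting for age, sex and blood pressure cannot remove local remodelling, and a second cohort would reproduce it. The Patlak intercept helps by estimating plasma volume, but converting volume to area requires vessel radius.

We can be fairly sure that the study would not establish the statement as worded. We should report that the permeability–surface area product rises towards lesions. Before using leakier walls to justify a sealing drug, we should estimate regional surface area from blood volume and vessel size imaging, and check that the gradient survives.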